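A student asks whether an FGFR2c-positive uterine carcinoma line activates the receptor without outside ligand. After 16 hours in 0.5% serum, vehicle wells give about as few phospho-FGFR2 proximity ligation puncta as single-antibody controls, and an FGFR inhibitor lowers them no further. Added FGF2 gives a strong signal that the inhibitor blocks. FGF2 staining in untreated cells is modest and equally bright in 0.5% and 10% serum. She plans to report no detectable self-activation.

**1. When can a negative result from starved cells mislead?**

It misleads when cells need serum to produce their own FGF2. Starvation then removes the stimulus being investigated, although added FGF2 still works. Such cells must be tested in 10% serum, with low serum as a comparison and ligand measured in each.

**2. Which observation decides whether that happened here?**

The FGF2 staining decides it. Ligand expression is unchanged by the night in low serum, so loss of FGF2 cannot explain the quiet baseline. The response to added ligand could not have established that alone. Laboratories report different effects of starvation in different cells, and evidence for masking is slight, so make this staining check for any new line.

**3. What should she do now?**

She should proceed as planned. She can divide puncta by nuclei, present the controls and staining, and report a responsive receptor with no detectable autocrine activation under these conditions. Low serum remains a suitable, cleaner condition for this line, and the experiment needs no redesign.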